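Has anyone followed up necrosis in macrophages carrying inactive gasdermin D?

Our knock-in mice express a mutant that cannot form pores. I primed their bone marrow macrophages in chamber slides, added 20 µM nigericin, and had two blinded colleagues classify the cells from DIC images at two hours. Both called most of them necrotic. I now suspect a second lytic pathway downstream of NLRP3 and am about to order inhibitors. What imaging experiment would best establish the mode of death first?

Hold the order and see whether the phenotype survives a change of trigger. Without functional gasdermin D, nigericin-treated macrophages can appear necrotic while carrying abundant cleaved caspase-8 and caspase-3. Osmotic disturbance by the ionophore is the likely explanation, though it is unproven. Blinding cannot correct this, because both scorers see the same misleading shape. With ATP, such cells typically shrink and form apoptotic bodies within minutes.

Set up mutant cells, wild-type cells as your lytic standard, and an NLRP3-inhibited or NLRP3-null control to reveal ATP's independent effects. Start a three-hour priming with 100 ng/mL LPS. One hour in, add a fluorogenic DEVD substrate for caspase-3/7 and propidium iodide (PI) at 0.1 µg/mL. When priming ends, photograph the baseline and stimulate with 5 mM ATP. Begin acquiring immediately, repeat every few minutes, and let some chambers run well over two hours.

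Don't simply tally DEVD-positive cells, as your pyroptotic wild types will be among them. Note when each signal first appears in each cell, then take the PI time minus the DEVD time. The wild-type values give you a window for calling the two simultaneous.

A cell that shrinks, fragments and has a lag clearly above that window is apoptotic, and any later rupture is secondary necrosis. One that swells and falls inside the window has undergone primary lysis. If shape and timing disagree, label it ambiguous. Blebs that come and go don't count as death.

Finally, build population curves, scaling counts to a detergent-permeabilized chamber of identical genotype and density. Look for overlapping curves in wild type and a DEVD head start of approximately an hour in the mutant. Sluggish substrate uptake can narrow that gap, and with nigericin you should expect only a slight one.

Laboratories don't all agree on this behaviour, so keep a nigericin arm and blot both arms for cleaved caspase-3 and caspase-8 to test it in your knock-in.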